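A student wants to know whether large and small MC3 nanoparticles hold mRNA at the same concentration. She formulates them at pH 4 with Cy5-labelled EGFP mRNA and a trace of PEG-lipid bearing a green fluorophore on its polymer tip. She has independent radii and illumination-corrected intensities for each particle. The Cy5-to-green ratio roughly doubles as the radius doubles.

Cargo at concentration c gives a signal proportional to cr³. Had she premixed Rhod-DOPE, the denominator would also be expected to follow r³, flattening the ratio, probably because that anionic dye enters the core with cationic MC3 during mixing.

Her fluorophore is on PEG-lipid, whose hydrophilic chain keeps it at the surface, so the usual r² denominator holds. The ratio is then proportional to cr³/r² = cr. She should divide each ratio by its radius to obtain relative concentration. Since the ratio doubles with radius, concentration is about the same across sizes.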